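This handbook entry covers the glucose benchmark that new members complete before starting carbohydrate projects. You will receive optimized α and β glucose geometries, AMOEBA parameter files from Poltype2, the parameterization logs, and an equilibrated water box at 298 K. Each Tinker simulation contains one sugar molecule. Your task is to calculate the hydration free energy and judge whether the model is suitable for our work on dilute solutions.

These files come from gas-phase multipoles, whose hydroxyl oxygen quadrupoles are then usually scaled to 0.6–0.7 to suit small alcohols. In glucose this weakens hydrogen bonding at every hydroxyl, leaving hydration about 4–6 kcal/mol less favorable than the usual reference.

1. Compare the final quadrupoles with the unscaled values, because scaling may have happened automatically.
2. Restore the oxygen quadrupoles to 100%, since this matters most. If 0.7 was applied, divide every affected component by 0.7. Add no hydrogen scaling.
3. Calculate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water). The signs follow because each term describes switching an interaction off.
4. Take errors from three replicates, because bootstrapping understates the spread.
5. Weight α at 36% and β at 64% to represent the solution mixture, then compare with −25.5 kcal/mol.
6. Check for about 11 hydrogen bonds to water (donor–acceptor distance within 3.5 Å, angle above 145°), because low vapor pressure makes that reference uncertain.
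7. Revalidate above about 0.5 mol/kg, because full quadrupoles worsen the already slow diffusion in concentrated solutions.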